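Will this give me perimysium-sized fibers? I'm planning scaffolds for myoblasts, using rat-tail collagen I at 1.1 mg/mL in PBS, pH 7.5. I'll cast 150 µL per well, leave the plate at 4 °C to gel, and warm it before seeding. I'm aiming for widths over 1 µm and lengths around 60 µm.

Best answer: You're using a treatment known for the direction of its effect to reach an absolute size. Slowing assembly can enlarge a structure, but the outcome also depends on how packed the surrounding solution is, and cooling leaves that unchanged.

Your collagen will assemble in nearly empty buffer. Expect larger fibers than in a plain warm gel, which is finest, but probably smaller ones than you want your myoblasts to meet.

Crowding outperforms cold here. At 100% fractional volume occupancy, 8 kDa polyethylene glycol (PEG) gives long, thick, perimysium-like bundles. Don't substitute a larger PEG, which makes them shorter and thinner, possibly owing to viscosity. Add one volume of roughly 400 mg/mL PEG in PBS to one of neutralized 2.25 mg/mL collagen. Give it an hour at 37 °C, wash twice, and confirm the dimensions by reflectance imaging before seeding.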